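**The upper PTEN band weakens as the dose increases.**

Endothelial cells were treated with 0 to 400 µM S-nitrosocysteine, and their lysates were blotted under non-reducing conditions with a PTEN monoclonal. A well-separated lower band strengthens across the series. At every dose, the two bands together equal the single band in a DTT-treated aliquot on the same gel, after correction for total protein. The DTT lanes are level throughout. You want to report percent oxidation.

**Likely cause:** Reduced PTEN is being converted to the faster-migrating disulfide form, and the blot is showing that conversion faithfully.

**What settles it:** A weakening upper band needs special handling when a nitrosating agent creates oxidized PTEN that the antibody recognizes poorly. In that case, the combined signal drops with dose and comes back on reduction, and a within-lane ratio understates oxidation. Your two bands already add up to the DTT signal at each dose, so reduction reveals no hidden pool. The level DTT lanes also argue against loss of PTEN during treatment. The standard ratio is appropriate.

**Action:**

1. Choose an exposure in which neither band is saturated, since clipping the stronger band distorts the proportion.
2. Measure the upper and lower bands in each lane that received no DTT. Keep the box size and background subtraction consistent.
3. Calculate **percent oxidized = 100 × lower/(lower + upper)**. No further loading correction is needed, because both measurements come from one lane.
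4. Treat the zero-dose sample in the same way, so that readers can see basal oxidation.
5. Plot the percentages against concentration, showing each independent culture as its own point.
6. Include the DTT lanes in the figure, and state that the summed bands matched them.

**Interpreting the answer:** The value describes the share of PTEN in the shifted, reducible form. A modification that alters neither migration nor antibody binding will not register, so do not present this as a measure of every cysteine modification or of S-nitrosation.

**When to revisit:** Agreement between the sum and the DTT lane applies to this antibody with this oxidant. Make the comparison again if you change either. For the present series, the blot you have is sufficient for the calculation.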